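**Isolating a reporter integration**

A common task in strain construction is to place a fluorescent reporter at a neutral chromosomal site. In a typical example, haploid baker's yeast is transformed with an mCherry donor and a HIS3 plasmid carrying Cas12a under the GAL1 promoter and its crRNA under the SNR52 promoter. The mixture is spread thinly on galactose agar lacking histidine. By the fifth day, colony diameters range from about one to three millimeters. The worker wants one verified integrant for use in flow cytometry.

Plates like this arise because each colony descends from a cell with its own history. Transformants differ in how quickly they recover, how many plasmid copies they carry and when they resume division. Over several days, these differences become visible as a range of diameters.

That range guides picking in one particular design, in which separate GAL1 promoters express the nuclease and the guide. Recombination between the repeats is thought to disable editing without removing the marker, so the largest colonies are often failures and small ones should be chosen. The plasmid described here contains only one GAL1 promoter, since the crRNA is transcribed from SNR52. The required repeat is absent. Single-copy plasmids give assorted sizes too, with no established link to editing, and the ordinary procedure applies.

1. Select eight to twelve well-isolated colonies without regard to diameter, and streak them for single colonies. Large ones are acceptable.
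2. Amplify the integration site with primers lying outside the donor's homology arms. Include the untransformed strain to show the length of the empty site.
3. Calculate the proportion p that give the expected longer product. Where more screening is needed, n = ln(0.05)/ln(1 − p), rounded upward, is the number required for a 95% chance of at least one integrant. A proportion of 0.6, for instance, calls for four colonies.
4. Sequence the products that are unambiguous, covering the reporter and both junctions.
5. Grow a confirmed clone without selection, identify a derivative that has lost the plasmid, and compare its growth with that of the parent. A continuing defect points to another cause, such as a petite mutation or a burdensome insert.

Few vectors have been examined for a relation between size and editing. A worker who wants reassurance can record diameters at picking and set them against the PCR results.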